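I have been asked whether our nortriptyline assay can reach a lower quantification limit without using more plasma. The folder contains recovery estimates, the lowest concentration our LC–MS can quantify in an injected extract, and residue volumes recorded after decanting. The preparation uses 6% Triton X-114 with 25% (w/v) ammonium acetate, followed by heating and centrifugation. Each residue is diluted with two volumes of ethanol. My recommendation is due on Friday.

The natural first move is to divide plasma volume by the recorded residue volume and project the limit from there. However, I cannot assume those residues were all extract. At 25% salt, the surfactant may sit between two aqueous layers, and decanting would have kept the lower one.

I need fresh tubes to settle this, because the layering is not well mapped across conditions. If there are three layers, I will decant the top, slowly pull out the bottom with a microsyringe, and re-spin. Only then will I measure the surfactant volume, Vs, and add ethanol.

My projected plasma limit is the injected limit multiplied by 3Vs/(R × Vplasma), where R is fractional recovery and 3 accounts for the ethanol. If the trapped water equals Vs and holds little drug, removing it would roughly halve the limit. I could otherwise end up requesting twice the plasma we need.

The old records cannot tell me how much water remained. I will remeasure recovery, check matrix effects, and confirm the projection with low-level plasma spikes before recommending anything.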